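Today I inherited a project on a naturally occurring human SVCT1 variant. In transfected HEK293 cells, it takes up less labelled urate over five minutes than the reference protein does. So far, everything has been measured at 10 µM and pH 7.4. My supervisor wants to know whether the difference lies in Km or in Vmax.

Tracer data give me only Vmax/Km. Separating the two takes concentrations that are awkward to dissolve at neutral pH, so I want pH 10, where 1.5 mM is practical.

I could talk myself out of this by counting half the urate as unavailable dianion and assuming stressed cells. Yet ordinary SVCT1 keeps about all its urate uptake over five minutes at that pH. That is my starting expectation, although the support is modest and my variant needs its own verification.

For each construct, I will repeat the tracer assay within its linear period at both pH values, matching sodium and using 20 mM CAPS for pH 10. I will divide counts/mg/min by medium counts/µL, subtract the corresponding mock value, and calculate the clearance ratio with its confidence interval.

If both ratios sit near one and the cells hold up, I will run alkaline curves and fit clearance × S to Vmax × S/(Km + S). Otherwise I will compare neutral clearances. Any constants describe pH 10, and a Km near 1.5 mM may leave the question unresolved.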